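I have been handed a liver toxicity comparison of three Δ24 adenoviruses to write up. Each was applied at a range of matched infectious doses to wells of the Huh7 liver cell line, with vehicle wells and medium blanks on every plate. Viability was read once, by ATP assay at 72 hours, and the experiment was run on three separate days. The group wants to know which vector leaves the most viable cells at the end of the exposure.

Is one reading enough? It would not be if these were serum enzymes from intravenously dosed mice. There, capsid-associated Kupffer cell death comes with a rise at about 12 hours that can disappear, while injury linked to viral gene expression can arrive at 48–72 hours. I would need blood from both periods.

But these wells contain only Huh7 cells. They have no Kupffer cells, and I am not measuring a serum signal that the body clears. The question concerns viability at the end of exposure, which is what the assay estimates.

I will go ahead normally. I will subtract the blanks, express each well as a percentage of its plate's vehicle mean, and fit dose-response curves. Then I will compare the vectors, treating each day's run as one independent replicate.

My conclusion will cover this cell line at 72 hours. If the project moves into mice, I will ask for a pilot with early and late bleeds, since laboratories disagree about the course of injury there. These plates need no extra time point.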